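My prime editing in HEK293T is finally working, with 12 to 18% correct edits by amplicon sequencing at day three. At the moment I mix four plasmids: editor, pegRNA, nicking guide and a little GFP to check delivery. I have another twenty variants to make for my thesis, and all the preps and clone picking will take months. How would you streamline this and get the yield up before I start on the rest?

Cut down to two plasmids and sort for the editor, since enrichment will save the most clone picking.

- Use PEmax-P2A-GFP and collect the brightest quarter of green cells at 48 to 72 hours. Without a sorter, use a puromycin version.
- Put an epegRNA and its nicking guide on one plasmid, assembled by Golden Gate from synthetic fragments. Transfection-grade minipreps are enough. A Pol II marker or editor cassette on this plasmid might lower U6 output. That's uncertain for guides, so compare editing rates if you merge further.
- Test three or four designs per variant in 96-well format at 3:1 editor to guide plasmid by mass, adding a silent PAM mutation where acceptable.
- Sequence the pools and clone only from the best. HEK293T often has three or more alleles, so retransfect weak pools if you need homozygotes.

Pilot this on your working edit first. If your assay tolerates mixed populations, you may not need clones at all.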